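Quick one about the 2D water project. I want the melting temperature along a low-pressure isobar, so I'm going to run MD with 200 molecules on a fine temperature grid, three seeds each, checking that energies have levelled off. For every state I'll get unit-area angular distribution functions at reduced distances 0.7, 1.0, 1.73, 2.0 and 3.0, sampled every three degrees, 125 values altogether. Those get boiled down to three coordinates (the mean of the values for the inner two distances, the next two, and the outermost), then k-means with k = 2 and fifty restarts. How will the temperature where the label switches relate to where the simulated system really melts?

An angular distribution registers melting through its shape: sharp peaks flatten while the area stays fixed. The mean of evenly spaced samples is essentially that area divided by the angular range. With 25 values at three-degree spacing normalised to unit area, each curve averages about 1/75 per degree, whether it comes from a crystal or a liquid.

Three coordinates could be plenty to separate two phases, but these three are constants, apart from small numerical errors. K-means will be splitting those leftovers, and fifty restarts can't restore the signal. The labels may flicker or switch somewhere, with no dependable relation to melting. If you normalise over a wider range than you sample, the means retain only the weight inside your window, which needn't track melting either.

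Keep the simulations and change the reduction. Cluster on all 125 values, their first few principal components, or peak heights. Then compare the switch with the enthalpy step and the onset of diffusion, which will show whether it marks melting in your 200-molecule system.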